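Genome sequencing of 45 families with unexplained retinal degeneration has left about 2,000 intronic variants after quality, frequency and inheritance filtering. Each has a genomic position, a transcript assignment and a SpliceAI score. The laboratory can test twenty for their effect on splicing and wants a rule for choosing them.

Choose branchpoint candidates by position, independently of your SpliceAI picks. The reasoning starts with the spliceosome, which needs a branchpoint shortly before each acceptor. That signal is short, degenerate and variably placed, so a general predictor can score its loss at zero. No positive threshold recovers a zero. Coordinates still reveal the hit, so intersect variants with experimental and predicted branchpoints plus their two upstream bases, ranking branchpoint and −2 changes first. Next, splicing usually uses the first suitable acceptor dinucleotide downstream. A new one before the natural acceptor can therefore interfere. Flag those too, and allot tests to both classes.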